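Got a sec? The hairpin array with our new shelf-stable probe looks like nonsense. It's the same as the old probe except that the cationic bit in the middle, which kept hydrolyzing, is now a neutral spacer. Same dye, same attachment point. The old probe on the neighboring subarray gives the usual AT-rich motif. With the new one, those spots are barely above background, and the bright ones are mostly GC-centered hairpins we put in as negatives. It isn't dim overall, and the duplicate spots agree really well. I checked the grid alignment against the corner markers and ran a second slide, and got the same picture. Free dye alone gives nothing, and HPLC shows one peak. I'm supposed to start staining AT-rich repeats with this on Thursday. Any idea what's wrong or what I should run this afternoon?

The array is probably right, and the new probe's preference has reversed. That cation likely both held it in the AT-rich minor groove and clashed with guanine amino groups at GC sites. Removing it weakens AT binding and lifts the GC penalty, so the remaining scaffold's own preference can take over. That mechanism is plausible but unproven for your probe.

This afternoon, I'd run these:

1. Titrate both probes against an AT-rich hairpin and a matched, bright GC-centered hairpin in the same buffer, reading fluorescence or anisotropy. Compare rankings within each probe, below saturation.
2. Compare melting shifts on those hairpins, which separates real binding preference from sequence-dependent dye brightness.
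3. Confirm the new probe's mass, since one HPLC peak doesn't establish identity.

Unless those show AT preference, use the old probe on Thursday, freshly dissolved, kept cold and checked by HPLC. DAPI or Hoechst is the fallback. For the next version, ask for a hydrolysis-resistant linker that keeps the charge, hydrogen-bond donor and spacing, then repeat the array.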